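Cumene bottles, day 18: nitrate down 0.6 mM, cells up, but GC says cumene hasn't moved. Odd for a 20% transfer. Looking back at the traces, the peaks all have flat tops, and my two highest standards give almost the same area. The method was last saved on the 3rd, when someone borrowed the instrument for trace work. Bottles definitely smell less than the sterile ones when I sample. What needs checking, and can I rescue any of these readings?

Your detector is almost certainly saturating, so the cumene could have fallen a long way without the area changing. The nitrate loss, growth and weaker smell all suggest an active culture. I would check things in this order:

1. Compare the method with a data file from before the 3rd. Look for splitless injection or a lower split ratio, a more sensitive detector range or gain, and a larger injection volume. Restore your settings, check whether the liner was swapped, and save the method under your own name.

2. Inject your top standard at full strength and at a tenth. A rounded peak from the diluted one, with much more than a tenth of the area, confirms saturation. If the old settings are lost, start near a 50:1 split and adjust until the top standard is on scale.

3. Run a blank and fresh standards, then measure live and sterile bottles together. The sterile bottles give you a fair estimate of what would remain without degradation, so you can still get the cumulative loss.

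Flat-topped peaks cannot be reliably corrected, so mark them as above range. Anything run before the 3rd should stand, as should later unclipped peaks within the linear range of standards run on the same settings. Retained extracts can be diluted and rerun if they were kept cold and tightly sealed. If this is GC-MS in scan mode, you may also be able to reintegrate samples and standards on a minor, unsaturated ion.

Expect a modest loss, since 0.6 mM nitrate accounts for only about 0.06 mM cumene if reduced to nitrogen gas, or 0.025 mM if it stops at nitrite. That could be invisible against a large reservoir in a carrier phase. If live and sterile bottles still match, measure nitrite and set up a cumene-free transfer to see whether carried-over carbon explains the growth. Hold off refeeding cumene until you have a trustworthy reading.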